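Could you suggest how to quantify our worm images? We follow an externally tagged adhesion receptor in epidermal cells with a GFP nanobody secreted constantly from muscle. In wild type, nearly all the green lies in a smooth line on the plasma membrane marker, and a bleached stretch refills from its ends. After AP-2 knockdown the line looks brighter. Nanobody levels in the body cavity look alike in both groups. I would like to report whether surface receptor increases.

You can read this as surface signal. A constantly supplied nanobody misleads when internalized label provides much of the light, because blocking uptake then removes a bright pool. Your wild-type fluorescence is already almost entirely on the membrane and moves laterally, so brightening is the expected result of receptor staying there.

Image stage-matched animals at identical, unsaturated settings. Trace the outline using the membrane marker, subtract local background, and average green intensity per unit length within each worm. Compare groups with worms as replicates, and report the fold change with its confidence interval.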